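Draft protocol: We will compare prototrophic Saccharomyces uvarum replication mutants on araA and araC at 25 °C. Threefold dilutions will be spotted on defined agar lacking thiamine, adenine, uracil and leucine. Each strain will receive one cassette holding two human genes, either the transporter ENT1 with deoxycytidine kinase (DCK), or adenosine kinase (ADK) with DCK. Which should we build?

Comments: The first option pays for extra delivery while trusting one enzyme to activate two unlike substrates. A pathway gains most from help at its slowest step, and more raw material does little for an enzyme that uses it badly. DCK handles araA relatively poorly, so that cassette risks making mutants look araA-tolerant merely through weak activation. The size of any shortfall is unknown.

Prefer the second. In S. cerevisiae W303 on this medium, initial phosphorylation limits the response much more than uptake does, and ADK plus DCK sensitises cells to both drugs with no imported transporter. That is plausible but unproven for S. uvarum, so begin with a pilot.

1. Integrate ADK and DCK into the parent and a Pol δ proofreading mutant, and blot for both proteins.
2. Titrate each drug from about 10–20 μM, including kinase-free controls, for at least five days.
3. Add ENT1 only if inhibition remains weak despite good expression.
4. Once a dose inhibits the engineered mutant and spares its parent, build and test the full panel.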